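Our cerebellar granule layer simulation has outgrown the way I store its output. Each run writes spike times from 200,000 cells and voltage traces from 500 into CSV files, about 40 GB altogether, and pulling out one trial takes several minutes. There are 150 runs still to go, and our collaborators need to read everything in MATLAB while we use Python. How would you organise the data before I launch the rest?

I'd use one HDF5 file per run, which both h5py and MATLAB's h5read can slice without loading everything.

Store spikes as two flat arrays, uint32 cell IDs and integer timesteps, sorted by trial and then time, with an index of where each trial starts. Store voltages as float32, shaped trials by cells by samples, in roughly 1 MB chunks that never span trials. Use shuffle with gzip level 4, since MATLAB reads that without plugins. Save the timestep, units, parameters, seed and code version as attributes, and keep one CSV catalogue of runs.

Before launching, convert one existing run and have a collaborator read a trial, which should take seconds or less. Warn them that MATLAB reverses the dimension order and counts from one.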